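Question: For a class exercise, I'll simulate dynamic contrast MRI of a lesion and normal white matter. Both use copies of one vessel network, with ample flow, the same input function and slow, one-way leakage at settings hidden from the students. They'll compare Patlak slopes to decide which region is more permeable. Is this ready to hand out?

Best answer: You're inferring a wall property from an overall rate, which misleads when the amount of wall differs. The slope combines permeability and surface, and real lesions can have fewer, wider vessels. With patients, you'd check plasma volume, whose direction varies between labs, and report contrasts with and without it. Because volume isn't surface, a vanished difference wouldn't exclude leakier vessels.

All of that requires different vessel geometry, however, and your regions share one network. Their surfaces are equal, so the ratio of slopes estimates the ratio of permeabilities. Hand it out as written, and have students compare the slopes directly.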